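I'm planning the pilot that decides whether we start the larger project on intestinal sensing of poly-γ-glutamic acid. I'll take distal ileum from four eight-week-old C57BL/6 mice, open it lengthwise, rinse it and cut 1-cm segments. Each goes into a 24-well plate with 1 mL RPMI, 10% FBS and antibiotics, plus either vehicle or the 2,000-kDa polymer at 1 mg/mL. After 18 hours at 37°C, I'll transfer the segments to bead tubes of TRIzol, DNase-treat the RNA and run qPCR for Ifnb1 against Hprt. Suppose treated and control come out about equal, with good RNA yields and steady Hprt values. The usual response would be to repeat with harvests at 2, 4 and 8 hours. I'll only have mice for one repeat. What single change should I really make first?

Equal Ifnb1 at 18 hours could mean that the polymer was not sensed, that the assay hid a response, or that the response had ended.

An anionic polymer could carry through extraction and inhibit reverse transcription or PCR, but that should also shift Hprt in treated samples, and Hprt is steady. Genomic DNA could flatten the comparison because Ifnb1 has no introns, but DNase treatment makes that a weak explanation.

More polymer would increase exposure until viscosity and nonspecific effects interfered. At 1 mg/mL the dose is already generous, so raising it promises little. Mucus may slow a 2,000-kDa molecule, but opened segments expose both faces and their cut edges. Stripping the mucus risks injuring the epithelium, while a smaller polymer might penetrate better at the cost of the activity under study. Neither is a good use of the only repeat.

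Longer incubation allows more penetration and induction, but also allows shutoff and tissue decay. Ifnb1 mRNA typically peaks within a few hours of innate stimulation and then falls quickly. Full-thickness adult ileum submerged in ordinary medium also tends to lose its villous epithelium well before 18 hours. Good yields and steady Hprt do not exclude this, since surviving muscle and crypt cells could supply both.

The lost villi have to be somewhere, and in a closed well that means the medium. Transferring only the segment to TRIzol discards them. Equal Ifnb1 could therefore reflect either the wrong time or the wrong material. A time course would spend the last mice on the first possibility, whereas the second can be tested on wells that already exist.

Reasoning cannot say whether detached villi still hold an induced transcript so late, and the usual kinetics would suggest otherwise. This part rests only on experimental evidence, which is still sparse. After overnight exposure to this polymer, shed villi can show raised Ifnb1 when the remaining wall shows no detectable change.

The single change should be to collect that fraction at 18 hours, in the first pilot if possible. Take up the medium and a cold PBS rinse with a wide-bore tip, spin at about 500 × g for five minutes at 4°C, and extract the pellet separately from the segment, since pooling could bury its signal under RNA from the wall. Compare pellet RNA yield and integrity between polymer and vehicle, because treatment might alter shedding or survival. Induction in the pellet would support starting the project, and earlier harvests become the next step only if both fractions are flat.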